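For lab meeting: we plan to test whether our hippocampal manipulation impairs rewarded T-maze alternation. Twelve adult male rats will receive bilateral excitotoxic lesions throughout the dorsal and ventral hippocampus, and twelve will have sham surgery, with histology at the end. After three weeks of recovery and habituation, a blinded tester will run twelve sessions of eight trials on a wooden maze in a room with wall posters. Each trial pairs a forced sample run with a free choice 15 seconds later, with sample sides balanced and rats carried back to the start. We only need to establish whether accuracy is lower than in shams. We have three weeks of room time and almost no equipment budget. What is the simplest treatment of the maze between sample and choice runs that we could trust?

The simplest option is to leave the maze alone between runs, so the issue is whether anything left on it could give a false answer about the group difference.

Wood holds odor, and a rat could in principle alternate by avoiding its own fresh trail. If lesioned rats did this efficiently, a memory deficit could be hidden. However, extensive hippocampal lesions impair rewarded alternation severely, often to near chance, even when such traces are available. Scent is therefore unlikely to rescue animals with both dorsal and ventral damage, and repeated trials with balanced sample sides will soon lay trails in both arms.

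Shams might instead gain some accuracy from scent, widening the gap. That would matter for a claim that the deficit is specifically spatial or depends on the posters. The stated aim is only to establish lower accuracy, which would remain true whichever cues the shams used.

Could the groups differ for some incidental procedural reason? Balanced sample sides prevent a fixed side preference from earning better than chance, blinding limits differences in handling, and sham surgery and three weeks of recovery address the operation itself. Incomplete lesions could weaken the effect, but histology will reveal them, and cleaning would not help.

Wiping also has costs. It is unlikely to remove odor from wood within 15 seconds, and it could add a distracting smell or make the delay uneven while the tester is also carrying the rat. Replaceable liners or swappable arms would control trails better, but would spend time and money on a question that is not being asked.

The plan should be no treatment of the maze between sample and choice runs, with just ordinary removal of urine and droppings and routine cleaning between animals. Shams should alternate well above chance and lesioned rats should score substantially lower. Confidence in that outcome is high if the lesions are as extensive as intended.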